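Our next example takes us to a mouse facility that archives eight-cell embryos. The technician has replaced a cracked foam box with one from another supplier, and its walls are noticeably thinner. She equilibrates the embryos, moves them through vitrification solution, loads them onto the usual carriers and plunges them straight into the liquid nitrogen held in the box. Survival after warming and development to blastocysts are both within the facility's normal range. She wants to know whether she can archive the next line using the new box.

She should carry on with the established protocol and accept her routine quality checks. To see why, ask what sets the cooling rate.

When vials sit inside a closed foam container in a −80 °C freezer, their heat has to escape through its walls. Swap that container and the cooling time can change severalfold, even if the label promises the same rate. In that situation you would record the temperature in a dummy vial and follow thawed cells for several days, since early survival can conceal injury.

But where are these embryos? They go directly into liquid nitrogen. The box merely holds the bath, which stays at about −196 °C whatever the wall thickness. Cooling depends on the carrier, the droplet volume and the plunge, and she has changed none of them. Vitrification also relies on very rapid cooling, so a target of one degree per minute has no place here.

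Thinner walls may let the nitrogen boil away sooner. She should keep it topped up, time the solution exposures as always, and archive the line.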